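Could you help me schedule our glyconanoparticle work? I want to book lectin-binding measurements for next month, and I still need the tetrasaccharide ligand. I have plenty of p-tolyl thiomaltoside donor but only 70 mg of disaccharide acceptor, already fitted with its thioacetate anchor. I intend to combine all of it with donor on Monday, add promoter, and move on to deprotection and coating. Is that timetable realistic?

Thioglycoside promoters can apparently attack thioesters too, so Monday's premixed reaction could consume your acceptor and leave almost no ligand. Let the donor exhaust the promoter first. In dry dichloromethane at −78 °C, give it 3 equivalents of AgOTf and just 1.0 of p-toluenesulfenyl chloride. Once it disappears by TLC, introduce 0.9 equivalent of acceptor and warm to −20 °C. Experience across linkers is limited, so risk only 10 mg initially and verify product mass and thioacetate survival. Assume half converts to product, and book the instrument once that pilot confirms your supply.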